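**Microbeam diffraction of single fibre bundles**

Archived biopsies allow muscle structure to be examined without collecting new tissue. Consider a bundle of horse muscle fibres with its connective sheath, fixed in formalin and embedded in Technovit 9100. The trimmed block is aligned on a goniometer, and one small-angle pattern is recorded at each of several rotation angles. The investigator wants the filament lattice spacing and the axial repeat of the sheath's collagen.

Search for the muscle reflections at about 1.4 times their native q, and confirm that collagen reflections exist before fitting them. Fit two broad equatorial Gaussians plus background, starting around 0.25 and 0.43 nm⁻¹, because native windows miss the shrunken lattice. Report 2π/q as a processed spacing.

Mechanical resilience does not protect collagen's peaks, which this resin can eliminate. If summed meridional profiles lack orders of a 64–67 nm repeat, measure tissue prepared with formalin alone. These expectations rest on scant bovine evidence, so verify them against an unembedded bundle.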